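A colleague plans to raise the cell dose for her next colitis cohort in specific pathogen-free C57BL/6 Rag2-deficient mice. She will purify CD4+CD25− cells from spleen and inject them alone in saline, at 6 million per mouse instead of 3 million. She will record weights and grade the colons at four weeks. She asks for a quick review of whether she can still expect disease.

Yes, she can, and the plan can proceed.

A dose increase deserves a second look in this model because of how CD25-depleted whole splenocytes behave. Going from 20 to 40 million of those cells abolishes colitis. That protection needs a conventional CD4 pool of around 6 million, accompanied by both B cells and leftover CD25−Foxp3+ regulatory cells. If any of the three is missing, it fails.

Her inoculum reaches that T cell number, and selection on CD25 will leave some Foxp3+ cells behind. However, she is injecting purified CD4 cells on their own, and Rag2-deficient hosts make no mature B cells. One requirement is therefore absent, and 6 million cells prepared this way cause colitis.

The ordinary procedure is all she needs.

1. She should isolate the CD4+CD25− fraction and run her normal purity and viability checks.
2. She should count the final product and give each recipient 6 million live cells intravenously.
3. She should weigh and inspect the mice regularly, with humane endpoints fixed before the transfer.
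4. She should collect colons on day 28, taking any animal that meets an endpoint earlier.
5. She should have coded sections graded by someone unaware of the groups, since body weight alone can miss serious inflammation.

There is no reason to add a dose comparison to look for protection, and a separate B220 depletion would only repeat what her purification already achieves. I recommend approving the cohort at 6 million cells per mouse, as proposed.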